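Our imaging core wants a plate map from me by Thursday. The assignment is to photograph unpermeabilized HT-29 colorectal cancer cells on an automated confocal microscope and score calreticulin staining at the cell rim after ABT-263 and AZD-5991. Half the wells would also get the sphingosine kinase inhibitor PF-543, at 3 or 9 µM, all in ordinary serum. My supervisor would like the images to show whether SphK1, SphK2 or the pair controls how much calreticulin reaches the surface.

A microscope can't separate what the dose lumps together. PF-543 is SphK1-selective in the nanomolar range, whereas both of my planned concentrations also act on SphK2. Brighter rims at 9 µM wouldn't prove that the pair must be inhibited.

There is a concrete reason to go lower. By flow cytometry, DLD-1 cells in delipidated serum show around 40% more calreticulin with these two drugs when 100 nM PF-543 is included, an effect that probably needs only SphK1. If HT-29 shares that sensitivity, my map would skip the informative dose. Neither the carryover to HT-29 nor the need for lipid removal is established, so both sera belong on the plate.

1. I'll give the cells 24 hours in complete medium, rinse them, and split the plate between 5% ordinary and 5% delipidated serum of one lot.
2. A pilot will set drug doses that give matching rim intensities, short of both the biological maximum and detector saturation. I can borrow 0.25 µM ABT-263 with 0.125 µM AZD-5991 from DLD-1 as a first try in the delipidated half.
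3. Each half needs six conditions, namely vehicle, 100 nM PF-543 and a 5 µM positive control, all with and without the drugs, for 20–24 hours.
4. Using fixed exposure settings and cells with intact membranes, I'll divide rim intensity for drugs plus inhibitor by that for drugs alone in the same half.
5. A 100 nM response in ordinary serum means I keep it, while a response confined to delipidated serum means I switch. With no response in either, I'll inspect the positive control and confirm that SphK1 is blocked before entertaining SphK2 or off-target action.
6. A second plate will carry separate SphK1 and SphK2 knockdowns. The real target's knockdown should brighten the rims and leave PF-543 with little to contribute.

I'll send the core this twelve-condition map and book the second plate now.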